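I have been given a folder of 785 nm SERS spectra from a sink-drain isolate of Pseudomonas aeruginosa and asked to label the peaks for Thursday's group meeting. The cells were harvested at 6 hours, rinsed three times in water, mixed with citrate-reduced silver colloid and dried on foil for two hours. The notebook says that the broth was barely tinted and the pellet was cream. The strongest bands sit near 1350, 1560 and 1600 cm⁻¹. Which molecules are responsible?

My first thought is purines, since the cells were washed. But rinsing only clears the medium. Drying kills most of the cells and appears to release what they held at harvest, so even a normally secreted pigment can reach the silver. These bands make pyocyanin my leading candidate.

The pale broth does not rule it out. Pyocyanin can dominate in late exponential phase yet be insignificant earlier, and again at 24 hours when the flask is blue-green.

I will dry pyocyanin, guanine, adenine and uracil standards with our colloid and compare whole patterns, looking also for nucleobase bands near 663, 735 and 799 cm⁻¹. Then I will harvest at 3, 6 and 24 hours on three days, adjusting each sample to optical density 0.3 because crowding changes which molecules reach the silver.

I also need blank colloid, sterile medium, the filtered last rinse and supernatant from an undried cell–colloid mixture. Bands confined to dried cells would support release. The intracellular origin is only inferred and isolates differ, so my labels stay provisional until then.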